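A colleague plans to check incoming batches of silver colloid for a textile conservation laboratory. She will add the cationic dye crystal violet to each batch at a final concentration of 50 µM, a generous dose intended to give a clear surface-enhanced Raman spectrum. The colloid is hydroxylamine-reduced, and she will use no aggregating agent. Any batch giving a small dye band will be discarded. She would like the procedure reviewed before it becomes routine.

Each reading will come from the dye and colloid together, and the dose can itself change how the particles aggregate. A small band therefore need not indicate a bad batch. With berberine on this kind of silver, the signal is strongest near 1 µM and low from 10 to 100 µM. The cause is unsettled, and a similar peak is not established for crystal violet, so she needs to test her dye.

She should scan concentrations from well below 1 µM through her proposed dose, using one batch and the same time between mixing and measurement. She should compare the area of one resolved band and select the dose by that signal. Neither calculated surface coverage nor the aggregate extinction band should substitute for this measurement.

When a later batch looks weak, she should make closely spaced dye dilutions and add each to fresh colloid in the same proportion. One big dilution could skip a peak. If the signal rises or stays flat, she should map the curve before judging the batch. The 50 µM rejection rule should be replaced with this procedure.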